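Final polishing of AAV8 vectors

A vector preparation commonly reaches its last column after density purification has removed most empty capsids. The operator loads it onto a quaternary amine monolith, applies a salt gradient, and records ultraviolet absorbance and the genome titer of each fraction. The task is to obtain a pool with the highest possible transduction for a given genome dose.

The most consequential choice is the magnesium concentration. Density purification retains a minority of full capsids whose negatively charged VP1 N-terminus lies outside the shell. This exposure, accompanied by only slightly more deamidation, distinguishes them from the bulk. They emerge as a separate late peak with 10 mM MgCl₂ but largely merge with the product when magnesium is omitted. Narrower pooling cannot repair such overlap, and the conventional 2 mM has not been validated for AAV8.

A suitable mobile phase contains 20 mM Tris-HCl (pH 9.0), 10 mM MgCl₂, 1% sucrose and 0.001% poloxamer 188. The sample is diluted in the same solution without magnesium, loaded, washed with complete buffer and eluted by raising NaCl linearly to approximately 250 mM. Empty, ordinary full and late particles appear in that order. Only the middle peak is retained, and it is neutralized without delay.

Improvement is unlikely to exceed roughly 20%. Because the late particles' lower activity rests on limited evidence, fractions should be compared in cells over a range of matched genome doses.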